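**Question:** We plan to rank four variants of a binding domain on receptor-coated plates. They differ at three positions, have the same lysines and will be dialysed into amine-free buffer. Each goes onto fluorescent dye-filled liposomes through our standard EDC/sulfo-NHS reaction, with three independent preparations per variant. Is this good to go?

**Best answer:** The usual suspect is Tris competing in the reaction, but your dialysis takes care of that.

Look instead at the assumption that one way of attaching something suits a whole family. Anything bulky can cover a working surface, and close relatives needn't tolerate it equally. When bacterial proteins are fused to an enzyme to track their delivery into host cells, relatives can need it at opposite ends, possibly because it masks a signal. One standard design then gives false negatives.

Your reporter is the liposome, and your false negative would be a sound binder ranked last in all three preparations. Even with matching lysines, three substitutions can eliminate the signal after EDC coupling, probably because less protein attaches or its binding face gets buried. How often is unknown.

So change the linkage first. Put the same Avi-tag on every variant, far from the binding face, biotinylate with BirA and clear the free biotin. Titrate onto a shared batch of streptavidin liposomes and compare equal loadings at or below peak signal. If you can't retag, confirm every apparent loss with uncoupled protein by SPR or BLI.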